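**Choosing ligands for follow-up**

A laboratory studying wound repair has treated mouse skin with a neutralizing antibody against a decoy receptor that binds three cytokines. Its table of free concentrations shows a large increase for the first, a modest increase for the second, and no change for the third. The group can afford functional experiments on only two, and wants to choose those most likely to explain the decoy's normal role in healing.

Such a table arises when antibody frees ligand from existing complexes. Apart from turnover, each entry reflects two quantities:

rise ≈ bound pool × fraction displaced

The fraction can be high for one cytokine and near zero for another, even when they occupy overlapping sites. Ranking by rise could therefore discard the cytokine that the decoy holds most abundantly.

Before choosing, measure displacement for all three. Bind each cytokine to plate-coated receptor first, then incubate for about six hours with antibody or isotype control, maintaining the cytokine concentration. Use antibody doses spanning the expected skin exposure. Wash, detect retained cytokine, and compute 1 − (antibody signal / isotype signal) from background-corrected readings.

If the third cytokine resists displacement, it remains a candidate, and direct measurement of its complexes or depletion of the receptor should precede the choice. If it is readily displaced, a small pool becomes plausible, although rapid clearance would look the same. Evidence for selective release is narrow and its extent in tissue is unknown, so plate fractions should not be used to calculate tissue pools.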